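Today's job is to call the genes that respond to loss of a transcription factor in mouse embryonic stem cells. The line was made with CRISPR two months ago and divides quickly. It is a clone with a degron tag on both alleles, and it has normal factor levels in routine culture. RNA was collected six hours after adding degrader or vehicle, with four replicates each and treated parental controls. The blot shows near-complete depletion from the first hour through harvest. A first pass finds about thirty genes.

Does the age of this line make thirty an undercount? I would worry if it were a knockout pool left growing for weeks. There, an early response can vanish by about day 7, possibly through competition or adaptation. That does not seem to happen in every system, and I would check with a harvest around day 4 before trusting a short list.

Here, though, the factor was present until the degrader went in. The relevant interval is six hours, however long ago the editing was done. Depletion was nearly complete, and there has been no time for rare cells retaining the protein to overrun the dish. This is already an early sample.

I will do the usual analysis. That means checking library quality, fitting degrader against vehicle, and using the parental cells to account for effects of the compound itself. I will report the genes passing our normal FDR cutoff, with effect sizes, as the six-hour response to depletion. Binding data would help establish which are direct. I see no reason to request another harvest.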